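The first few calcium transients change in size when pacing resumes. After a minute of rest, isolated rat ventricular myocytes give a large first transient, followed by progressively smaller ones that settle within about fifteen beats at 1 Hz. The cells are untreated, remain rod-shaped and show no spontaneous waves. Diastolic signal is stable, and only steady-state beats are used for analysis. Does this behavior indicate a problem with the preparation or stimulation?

No, this is normal for rat ventricular myocytes. You are seeing post-rest potentiation followed by a negative staircase, and settling within about fifteen beats at 1 Hz is unremarkable.

Rat myocytes have relatively high intracellular sodium, which limits calcium extrusion through the sodium-calcium exchanger, and SERCA dominates calcium removal. During rest, the sarcoplasmic reticulum therefore retains or gains calcium while the release machinery recovers fully. The first stimulus releases a large amount, and subsequent beats shrink as influx and efflux come back into balance. Rabbit and guinea pig cells typically lose stored calcium during rest, so published traces from those species often show the opposite pattern.

The stable diastolic signal, rod shape and absence of waves all support a healthy preparation. Marginal stimulation would usually give missed beats rather than a smooth decline to a steady amplitude.

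Analyzing steady-state beats is the right approach. I'd pace for a fixed 30 to 60 seconds before recording, then average about ten consecutive transients. If you later add drugs or measure caffeine responses, keep the conditioning train and any pause after it identical between cells, since both affect calcium release. Otherwise, carry on as you are.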